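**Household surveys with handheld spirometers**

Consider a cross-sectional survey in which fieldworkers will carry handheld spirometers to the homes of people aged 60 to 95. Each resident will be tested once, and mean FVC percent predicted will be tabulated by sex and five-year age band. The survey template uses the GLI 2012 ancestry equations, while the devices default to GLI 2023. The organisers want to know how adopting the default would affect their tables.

Percent predicted depends on the reference's age curve, whatever instrument records the breath. GLI 2023 predicts slower late-life FVC decline than GLI 2012. At average height, it exceeds all four 2012 groups after about 78 in women and 91 in men, and earlier in taller people. Adopting it therefore lowers percent predicted in the oldest residents, including those of European ancestry, while raising it in younger European residents. One overall correction would hide this reversal.

Before switching, calculate both predictions across the sample's ages, sexes and heights. Compare the volumes and their annual change as a percent of predicted FVC. Calculate directly for very short or tall residents too, since the pattern is established for the middle half of heights. Convert each result as follows:

New percent predicted = old percent predicted × old prediction / new prediction.

Then repeat the tabulation with GLI 2012 Other, the average of the four groups, which keeps the 2012 age trajectory without assigning ancestry. Using it alone departs from the ATS/ERS recommendation, so print both columns for every age band.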